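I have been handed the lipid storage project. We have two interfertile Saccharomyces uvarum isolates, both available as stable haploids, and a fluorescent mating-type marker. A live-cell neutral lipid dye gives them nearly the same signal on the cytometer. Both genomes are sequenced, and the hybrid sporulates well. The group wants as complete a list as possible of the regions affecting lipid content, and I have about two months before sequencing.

Similar staining doesn't mean similar alleles. Each isolate could carry many that raise lipid content and many that lower it. Where opposites are neighbors, one meiosis will seldom part them, and the sorter will see only their sum. An equal and opposite pair with 5% recombination shows a tenth of its effect after one meiosis and nearly a fifth after three. My two months should therefore go mainly to recombination, which should also narrow the peaks.

I'll sporulate the hybrid, then twice isolate spores, mate them randomly in bulk, and sporulate again. The populations must stay large and unselected, since an early sort could throw away alleles along with their neighbors.

Next I'll collect over a million haploids of one mating type, stain them, and sort about 100,000 from each 5% tail of size-corrected fluorescence. Time permitting, I'll twice regrow them for about 20 hours, restain, and re-sort each pool in its own direction. Those repeats mostly amplify what recombination has exposed, so they are the first thing I'll cut. I'll sequence both pools, plus controls from before and after a sort that ignores the dye.

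For each variant's allele-by-pool table, I'll calculate G = 2Σ O ln(O/E) from the observed and expected counts. Signing G by the frequency difference will keep opposing neighbors distinct. I'll smooth with a tricube kernel over roughly 40 kb and call local maxima and minima. Control peaks divided by experimental peaks estimates the false discovery rate, so I'll try absolute thresholds of 5 and 10 and choose by that ratio. An independent replicate should overlap my peaks more than permuted positions do.

The evidence for cancellation is indirect, and labs have had mixed results, so this may not carry over to lipids. I'll check by sorting some first-meiosis haploids identically and comparing the maps.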